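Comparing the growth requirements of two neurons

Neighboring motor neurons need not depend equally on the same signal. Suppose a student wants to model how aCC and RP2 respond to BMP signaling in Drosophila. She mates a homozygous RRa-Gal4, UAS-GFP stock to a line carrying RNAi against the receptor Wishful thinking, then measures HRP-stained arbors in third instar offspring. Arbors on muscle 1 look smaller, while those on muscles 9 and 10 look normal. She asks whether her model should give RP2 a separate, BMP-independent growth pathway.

A difference in response is informative only if both cells received the manipulation. In late larvae, a single copy of the RRa driver-reporter chromosome, D, marks essentially aCC alone, ending on muscle 1. A second copy brings in RP2 and labeling on muscles 2, 9 and 10. An outcross yields only heterozygotes, so the student's apparently resistant neuron may simply have made little RNAi.

The comparison should be repeated as follows.

First, place the effector, U, in a background that allows D to come from each parent. When U lies on the second chromosome, construct U/U; D/D with double balancers and mate it to D/D, giving U/+; D/D larvae. When U lies on the third, recombine it onto D through females, verify driver, reporter and effector, and mate the recombinant to D/D.

Second, make the genotype recognizable before dissection. Any remaining balancer should carry Tubby or fluorescence. An unmarked backcross is unsuitable because, with an unlinked effector, three quarters of the progeny lack U, the second D, or both.

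Third, raise controls with equal driver and reporter dosage. Muscles 9 and 10 now receive targeted input and cannot act as internal controls.

Fourth, stain a trial batch for GFP and HRP at the experimental stage and temperature. Locate RP2 posterior to aCC, and tabulate the proportion of hemisegments with GFP on each muscle. Include heterozygotes, because the dosage effect rests on qualitative images of one stock and experience elsewhere is mixed. Bear in mind that an unlabeled RP2 may retain weak Gal4 activity or have expressed it earlier.

Finally, demonstrate receptor loss in each neuron, and measure only boutons traceable to it. Express each neuron's change relative to its own control, and test the interaction between genotype and neuron.

A separate pathway becomes worth modeling only if RP2 still grows normally after verified knockdown.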